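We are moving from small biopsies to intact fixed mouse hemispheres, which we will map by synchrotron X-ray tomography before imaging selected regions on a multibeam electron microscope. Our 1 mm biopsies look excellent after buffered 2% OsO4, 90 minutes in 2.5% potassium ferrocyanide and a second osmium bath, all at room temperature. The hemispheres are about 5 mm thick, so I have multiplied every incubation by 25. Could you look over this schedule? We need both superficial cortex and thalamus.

I would change the ferrocyanide step. The square law estimates osmium penetration, but ferrocyanide can remove osmium from the surface inward. Your 37.5 hours could strip the cortex, and very long exposure at room temperature can disintegrate tissue. Keeping 90 minutes would risk poor contrast in the thalamus.

Adopt a protocol validated for hemispheres. One uses long rinses and 48–72 hours of ferrocyanide at 4 °C. Follow all of it, including the temperature and any later osmium steps.

If none suits your preparation, confirm that osmium has reached the centre of some spare hemispheres, then try ferrocyanide for 1.5, 6, 12, 18 and 24 hours at room temperature. Keep subsequent processing identical. Labs disagree about the safe limit, so your own tissue must decide.

Examine edge and core by electron microscopy before your beamtime, because X-ray density cannot establish membrane contrast. A pale rim, pale zones around vessels or crumbling suggests too long a bath, while faint central membranes suggest too short a one. Take the shortest time that serves both cortex and thalamus.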